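For about ten minutes after peroxide and an enzyme are added, a tissue-matrix gel can grow dimmer, although the crosslinks they create are fluorescent. The matrix is losing its original glow, possibly to oxidation, and the assay counts this against crosslinking.

In calcium imaging through a mouse's skull, running can brighten and then dim the picture regardless of calcium. Blood absorbs light, and narrowing vessels may explain the brightening. Either way, the specimen changes optically and the reporter gets the blame.

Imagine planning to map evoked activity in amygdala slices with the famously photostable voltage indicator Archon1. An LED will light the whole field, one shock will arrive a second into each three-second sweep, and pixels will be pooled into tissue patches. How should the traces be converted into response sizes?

Pooled pixels include more than the reporter, so a steady reporter needn't mean a steady total. The slice's own fluorescence may fade like the matrix's, though this is untested. As with blood, the resulting slope could pass for physiology, shrinking the response and adding false inhibition afterward.

Archon1's endurance in single cells under lasers doesn't forecast its drift in wide-field tissue, so budget for several percent per sweep. Subtract a matched, unstimulated sweep from the same field, and divide by resting fluorescence. Alternatively, subtract an exponential fitted outside the response, generously excluding its tail, which may take 140 ms or so to fall to 37% of peak. Either correction must flatten an independent unstimulated sweep.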